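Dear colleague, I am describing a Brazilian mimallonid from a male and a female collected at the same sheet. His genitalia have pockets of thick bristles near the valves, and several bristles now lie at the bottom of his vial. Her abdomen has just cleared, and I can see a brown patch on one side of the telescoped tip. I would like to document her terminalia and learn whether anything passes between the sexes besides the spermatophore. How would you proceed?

A patch like that can form when a male's easily shed setae lodge in a pouch beside the papillae anales, apparently during copulation. Nothing anchors them, so pulling out the tip may spill the bulk of them and leave you describing an almost vacant pouch.

The essential step is therefore to record her exactly as she is. Without squeezing, brushing or flushing, submerge her in clean water, using instruments that have not touched him. Make publishable stacked images of both surfaces, and note which of her sides bears the patch.

Only afterward should you stroke the segments gradually rearward, putting the spill from each side into its own microvial. Retake the images. Nobody knows how commonly extension empties these pouches, so compare your two sets and publish both if they differ.

Measure the recovered setae against his bristles and hers, and look for sockets in the pouch. Agreement with his supports transfer, though it cannot confirm that they are one species. Examine both pouch walls before calling her asymmetrical. Finally, clean, stain, photograph and keep everything in glycerol.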